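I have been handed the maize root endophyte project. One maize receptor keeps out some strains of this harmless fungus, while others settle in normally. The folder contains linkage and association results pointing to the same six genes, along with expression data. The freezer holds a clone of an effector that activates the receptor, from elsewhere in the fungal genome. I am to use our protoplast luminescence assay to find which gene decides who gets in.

Mapping peaks arise from differences between strains, so anything they all share leaves no peak. Every strain could make the trigger, with the colonisers also making a suppressor. Both maps would then agree on the suppressor. I will check whether colonisers express that freezer effector intact.

If I only paired my six genes with the receptor, a suppressor would look like an empty vector. My first plate therefore needs death for it to prevent. I will measure receptor alone (B), receptor plus trigger (D), and receptor plus trigger plus each candidate allele (S), taking alleles from both excluded and colonising strains. Trigger dose stays fixed, and neutral DNA fills the gaps. I also need matching receptor-free wells.

Once I see clear death in D, I can calculate (S − D)/(B − D) within each maize preparation. I want rescue, even partial, from the coloniser's allele only, with neither allele moving the baseline.

I cannot assume harmless fungi use suppressors, so the ordinary pairs stay on the plate. Any hit must also predict colonisation across our strains.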